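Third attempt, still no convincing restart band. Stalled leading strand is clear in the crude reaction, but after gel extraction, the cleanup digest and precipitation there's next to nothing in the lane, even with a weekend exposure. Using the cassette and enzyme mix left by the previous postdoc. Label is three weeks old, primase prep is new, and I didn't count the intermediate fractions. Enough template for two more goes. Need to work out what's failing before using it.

The likeliest failure is the workup. Gapped products should carry the stalled strand too, so a nearly empty lane points to lost material before it says anything about primase. Don't use any template until a dummy sample survives the procedure.

Use leftover crude reaction or any end-labelled DNA of similar size, ideally including some single-stranded DNA. Cerenkov count the slice before and after elution, the eluate, cassette, supernatant and pellet. Run equal fractions before and after digestion too, since counts alone can miss degradation. The suspects, in order, are these:

1. DNA is staying in the slice or cassette. Check the membrane cutoff and orientation, reverse the current for about 30 seconds before collecting, and rinse the chamber. Replace the cassette if it leaks or retains counts.
2. The pellet is being lost. Add 20 µg glycogen, 0.3 M sodium acetate and 2.5 volumes of ethanol, spin for 30 minutes, and avoid overdrying. Keep the supernatant until it is counted.
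3. The inherited mix is destroying the product. It may contain nuclease, or cut in a region that restart makes duplex. Compare it with fresh enzymes and check the sites against your map. If you can't establish what is in it, discard it.
4. There is little restart to recover. Few counts in the original slice would point here, provided you cut the right band. Test the new primase on M13 single-stranded DNA in a primase-dependent synthesis assay, beside an old prep if possible.

Three-week-old phosphorus-32 retains about 36 percent of its activity. That doesn't explain the loss, but order fresh label for the real attempt.

Then split one go into reactions with and without primase, keeping a crude aliquot from every stage. If recovery is still poor, soak the native gel slice in 50 mM NaOH, 1 mM EDTA for 30 minutes and load it directly on the alkaline gel. Restart products can be a smear, so compare whole-lane profiles.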